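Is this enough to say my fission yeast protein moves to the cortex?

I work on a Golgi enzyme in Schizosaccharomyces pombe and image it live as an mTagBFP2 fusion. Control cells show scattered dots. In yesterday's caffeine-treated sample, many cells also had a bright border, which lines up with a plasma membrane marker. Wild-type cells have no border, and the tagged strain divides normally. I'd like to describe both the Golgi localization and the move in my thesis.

Remake the fusion with GFP and see whether the border survives. Leave the promoter, linker, terminus and copy number as they are.

In budding yeast, many mTagBFP2 fusions to internal proteins show false plasma membrane signal that is present in some experiments and absent in others. That observation is qualitative, comes from one laboratory, and has no known cause. It does not cover fission yeast or stressed cells, so you need to check your own system. Your wild type excludes autofluorescence and your marker locates the border, but neither tests the tag. Normal division doesn't either, nor would moving mTagBFP2 to the other end.

Once you have the strain, do the following.

1. Image both fusions in the same sessions, with and without caffeine, on at least three days. Keep each day's fraction of bordered cells separate.
2. Include an unrelated mTagBFP2 fusion if you can. Borders there point toward the tag, although their absence cannot clear your construct.
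3. Claim movement only if caffeine reproducibly induces it with GFP too. Call a blue-only border a probable tag artifact. Until you know, mention it with that caveat and draw no trafficking conclusion.
4. Assess the dots separately, as they may well be valid. Compare them with markers for the Golgi and other punctate organelles in about 30 cells in each of three replicates. Dots colocalize if they share a z-section and overlap by more than half their area.
5. Divide colocalized dots by total dots in each channel, trusting the channel with fewer dots if brightness differs. Budding yeast targets are above 44% for the intended organelle and below about 5% for others, with late Golgi and early endosomes counted together. Check these cutoffs with known marker pairs in your species.

GFP can cause its own mislocalization, so agreement between tags is your strongest evidence.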